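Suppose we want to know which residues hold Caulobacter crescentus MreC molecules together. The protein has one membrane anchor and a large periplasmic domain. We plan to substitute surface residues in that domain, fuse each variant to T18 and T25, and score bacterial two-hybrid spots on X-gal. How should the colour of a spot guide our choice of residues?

Begin with what makes a spot blue. T18 and T25 meet, produce cyclic AMP and switch on lacZ. Colour therefore reports the proximity of the tags, and it reveals a damaged contact only if the damage separates them enough.

That condition cannot be assumed. Some E. coli MreC mutants stay strongly positive at full length although their isolated domains lose signal. Whether Caulobacter MreC does the same has to be checked.

It follows that you need two formats at first. Test wild type and several likely interface mutants both at full length and as cytoplasmic domains, without anchor or signal peptide, mutating both partners.

Next consider what makes a spot white. Separated, degraded and misfolded domains can all fail to unite the tags. Negatives therefore need an immunoblot, which detects degradation alone, and a retest by full-length crosslinking.

The choice now follows. If the wild-type domain is negative, try crosslinking. If all mutants stay positive, test more. If both formats flag the same mutants, retain full length. If wild type works in both and some mutants fail only as domains, screen with the domain.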